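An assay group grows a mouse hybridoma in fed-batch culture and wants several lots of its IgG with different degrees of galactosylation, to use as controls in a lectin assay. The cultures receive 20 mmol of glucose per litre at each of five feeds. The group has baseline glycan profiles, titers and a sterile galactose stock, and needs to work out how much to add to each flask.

Harvest glycans reflect the conditions under which the antibody was made throughout the run, so begin with all the sugar fed.

Let S be the glucose per feed and n the number of feeds, working in moles. A single galactose bolus B makes up B/(B + nS) of the fed sugar. Here, a conventional 4 mM bolus gives 4/104, or under 4%. An unchanged profile would say little about larger shares, however precisely it was replicated.

Reaching a share f by addition alone requires B = nS × f/(1 − f). For 80%, that is 400 mmol per litre, an excessive osmotic load. Holding total sugar at S avoids this and gives the rule for each feed:

Galactose = f × S

Glucose = (1 − f) × S

The procedure follows from that rule.

1. Set f to 0.10, 0.21, 0.42 and 0.83, with zero as the control.
2. Convert each dose to a volume by multiplying by culture volume and dividing by stock concentration. For 50 mL at f = 0.21, using 500 mM stocks, add 0.42 mL of galactose and 1.58 mL of glucose.
3. Repeat at all five feeds, beginning around day 4 if growth allows.
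4. Track viability, osmolality and remaining glucose. Extra glucose would change f, so answer depletion by choosing a smaller fraction.
5. For each desired glycan level, select the lowest fraction that reaches it with acceptable titer, then confirm it under pH control with the same hybridoma.

The arithmetic does not prove that the sugars compete, because dose and timing also differ from a single bolus. Support comes from related CHO lines, other laboratories report mixed outcomes, and a hybridoma may behave differently. Test this with parallel flasks given the same galactose at each feed plus the full S of glucose. A larger shift under replacement would show that reducing glucose matters.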